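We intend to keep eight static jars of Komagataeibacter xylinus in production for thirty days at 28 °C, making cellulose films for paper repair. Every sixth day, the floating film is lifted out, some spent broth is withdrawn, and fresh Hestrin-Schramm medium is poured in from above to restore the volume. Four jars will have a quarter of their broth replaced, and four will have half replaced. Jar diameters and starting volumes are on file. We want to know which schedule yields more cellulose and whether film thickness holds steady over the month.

The jars will be run as ordinary unsupported cultures. Pouring in medium causes trouble when an existing pellicle stays in the vessel and is flooded, because its replacement grows above it without bonding. That circumstance calls for a mesh anchor at the original liquid level. Here each film is removed before the refill, so every cycle starts with a clear surface and yields its own specimen.

1. We will inoculate all jars from the same starter, allocate the schedules at random and randomise shelf positions. Jars will remain undisturbed between collections.

2. Films will be collected on days 6, 12, 18, 24 and 30 and labelled by jar and cycle. We will note the broth pH and the volume added at each refill.

3. Every film will receive the same alkali cleaning and be rinsed to neutrality. After a fixed draining time, we will gauge its thickness at five positions and average the readings. It will then be dried until its weight stops changing.

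4. The primary outcome will be each jar's total dry mass from cycles two to five, divided by its surface area. The first cycle precedes any replacement and will serve as a baseline.

5. We will compare the schedules with Welch's t test and give the mean difference and its 95% confidence interval. The jar is the experimental unit, since successive films share a culture. With four jars per group, a small difference may remain unresolved.

6. To assess steadiness, we will plot thickness against cycle, fit a slope for each jar over cycles two to five, and summarise those slopes by schedule.

7. Contaminated jars will be reported and excluded. A clean jar that makes no film will contribute zero mass for that cycle.

We will recommend the more productive schedule if its films stay consistent. If the yields cannot be distinguished, we will provisionally choose quarter replacement because it uses less medium.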